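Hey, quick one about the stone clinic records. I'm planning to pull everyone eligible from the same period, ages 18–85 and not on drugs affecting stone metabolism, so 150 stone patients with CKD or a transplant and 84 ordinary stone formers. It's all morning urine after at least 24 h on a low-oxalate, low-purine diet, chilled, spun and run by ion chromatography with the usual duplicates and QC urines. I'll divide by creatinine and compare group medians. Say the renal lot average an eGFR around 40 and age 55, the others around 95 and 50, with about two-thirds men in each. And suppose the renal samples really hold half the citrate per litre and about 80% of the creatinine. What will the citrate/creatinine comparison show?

Dividing half the citrate by 80% of the creatinine gives 0.5/0.8, or 0.625. Medians of individual ratios need not follow that arithmetic exactly, but should be reasonably close.

One concern is what the lower creatinine represents. At steady state, reduced filtration raises plasma creatinine while daily excretion still largely follows production, so an eGFR of 40 does not invalidate the denominator. If the renal samples are simply more dilute, the ratio corrects appropriately. If the difference reflects less muscle, the ratio somewhat understates the deficit in daily citrate excretion. Even attributing the whole creatinine difference to muscle would only mean that a 50% deficit appears as about 38%, leaving the direction intact.

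The groups are also unmatched. However, their sex proportions are the same, and five years of age would shift creatinine output by roughly 5%, far too little to explain the gap and in the direction of narrowing it. Diabetes or hypertension could differ, but would need both a large imbalance and a large independent effect on citrate. Reduced filtered citrate and increased tubular reabsorption with acid retention are much likelier explanations at this eGFR.

The renal group should therefore show a clearly lower median citrate/creatinine ratio, roughly 60–65% of that in ordinary stone formers, or about 35–40% lower. With 150 and 84 patients, that should be readily detectable despite the usual wide spread in urinary citrate. It should be reported as lower citrate relative to creatinine, since quantifying daily output requires timed collections.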